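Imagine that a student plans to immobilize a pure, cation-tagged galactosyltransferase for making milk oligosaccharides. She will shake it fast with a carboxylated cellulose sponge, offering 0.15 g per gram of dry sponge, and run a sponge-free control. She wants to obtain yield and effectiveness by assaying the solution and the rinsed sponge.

Heavy loading with fast shaking matters here, because it leaves the unbound enzyme less active per milligram.

1. What does counting missing activity as bound do? It gives about twice the protein-based yield and half the effectiveness, even with a stable control.

2. What should she measure? She needs total dissolved protein and activity before and after loading, including rinses, plus sponge activity.

3. What should she report if specific activity falls? She should give both fractions depleted as yields, calling the activity yield apparent, and state protein-based effectiveness: sponge activity/(bound protein × initial specific activity).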